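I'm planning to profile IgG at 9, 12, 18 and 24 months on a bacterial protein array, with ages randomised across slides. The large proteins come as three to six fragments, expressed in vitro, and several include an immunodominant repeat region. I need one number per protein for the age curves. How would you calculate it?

Slide variation is what people usually fear, but your randomisation keeps it from posing as an age effect.

I'd look harder at combining parts of very unequal strength. If you keep only the strongest, and it tops out early, later growth in the rest goes unrecorded. Your repeat regions could be high, perhaps saturated, by nine months. Taking the brightest fragment would then flatten the curve and make a developing response look finished. The same fragment would win at every age, so checking for a change of winner wouldn't warn you.

This needn't affect most proteins, so diagnose it first. For each child, calculate Pearson correlations between fragments' normalised log signals across ages, and average over pairs and children. Flag bright proteins that do no better than unreactive ones, plot their fragments, and check the raw intensities. A lone, unsaturated responder beside silent fragments can keep the maximum. Where a dominant fragment sits flat above changing ones, average all the log signals, including the dominant one, using the same fragments at all four ages.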